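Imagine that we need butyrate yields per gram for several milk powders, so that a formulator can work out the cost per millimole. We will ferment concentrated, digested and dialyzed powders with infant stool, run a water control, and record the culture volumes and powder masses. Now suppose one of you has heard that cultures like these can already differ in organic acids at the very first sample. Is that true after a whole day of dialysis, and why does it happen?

Yes, they often differ, even then. In all likelihood, acids from the food or its digestion outlast dialysis, though there is a smaller chance that microbes make them just before sampling. Any butyrate head start survives endpoint subtraction, inflates your yield and makes that powder look too cheap.

So measure every vessel at inoculation as well as at the end. Begin by taking the powder culture's butyrate change minus the control's change, in millimolar. Multiply by liters of culture and divide by grams of powder. Give the formulator that net yield, together with the baseline.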